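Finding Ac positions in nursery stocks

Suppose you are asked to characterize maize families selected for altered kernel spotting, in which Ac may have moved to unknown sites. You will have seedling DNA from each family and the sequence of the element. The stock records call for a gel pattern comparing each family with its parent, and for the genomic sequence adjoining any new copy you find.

Every Ac junction has known sequence on one side, so it can be copied repeatedly from that side before a second primer is allowed to bind the unknown flank. Done as below, this gives discrete, true junction bands despite maize's repeats. Routine ligation or nesting would only add handling and oligos.

1. Design an outward-facing Ac primer able to anneal at 72°C, and add a 19-base 5' tail. The high temperature keeps the early copying stringent.
2. Make several walkers consisting of the same tail, ten degenerate bases and a 3' six-base palindrome. Use them in separate reactions, because different palindromes favor different sites.
3. Combine 30–40 ng DNA, 0.2 µM Ac primer and 0.3–0.5 µM walker. For any new template or primer, add tubes with each primer alone to reveal products that do not need both.
4. Run about 20 cycles annealing at 72°C. Strands extending out of Ac accumulate linearly.
5. Run one to three cycles annealing at 55–65°C to let the walker bind. Background probably stays low because it needs two inefficient walker priming events while a junction needs one, though the earlier enrichment could matter more. Take care over both stages.
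6. Dilute each tube 20- to 30-fold into a reaction containing 0.4 µM tail primer. Run 23–29 cycles, annealing and extending at 70–72°C. One primer suffices because both product ends now carry the tail.
7. Compare the lanes, accepting faint smears in the controls. If the walker alone gives bands, first try fewer low-temperature cycles or another walker. If the Ac primer alone does, clone and sequence them before redesigning, since they can represent either mispriming or nearby inverted copies.
8. When bands appear only with both primers, clone and sequence a few. Ac sequence continuing past the primer and into a flank confirms a junction.
9. Process the remaining families the same way. The share of insertions detected is unknown, so enter the sequenced sites in the stock records as "insertions recovered."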